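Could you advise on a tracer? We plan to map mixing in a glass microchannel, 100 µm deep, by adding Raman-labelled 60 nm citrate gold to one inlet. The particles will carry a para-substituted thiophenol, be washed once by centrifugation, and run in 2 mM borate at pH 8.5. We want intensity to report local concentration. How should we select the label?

Start with the fact that labelling these particles also strips off their stabiliser. A suspension that depends on electrical repulsion survives such an exchange only if enough charge remains, and a polar coating needn't be a charged one.

Your thiol will displace citrate. If the gold then clusters, some will settle in the syringe, while clusters reaching the channel may be disproportionately bright. You could read the resulting patches as poor mixing.

For thiophenols on this gold, the useful predictor happens to be the Hammett constant, σp, and hydrophilicity will mislead you. Electron-withdrawing substituents keep the surface negative, probably by favouring binding as thiolate. The polar donors methoxy, hydroxy and amino aggregate it. Begin with nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), then take whichever stands clearest of your chip's background. I'd try cyano, at 2225 cm⁻¹.

Add 2 µL of 2 mM reporter in acetonitrile to 1 mL of buffered colloid, about 2.6 × 10¹⁰ particles, and rotate for five minutes. After spinning and resuspending, load the syringe only if the colloid is red and its absorbance near 539 nm matches an uncoated portion washed alongside.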